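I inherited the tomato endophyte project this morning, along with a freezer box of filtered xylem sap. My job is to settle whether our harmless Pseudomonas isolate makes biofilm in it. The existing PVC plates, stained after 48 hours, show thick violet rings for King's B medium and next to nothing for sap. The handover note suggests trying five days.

Waiting assumes slow growth is the whole problem, but these wells offer nothing like a cellulose vessel wall. I could be missing a real biofilm former. I'll first coat glass with carboxymethyl cellulose–dopamine: 20 mg/mL in water, 20 µL of 1 M NaOH per mL, overnight at 37°C, then three rinses. I'm choosing glass because coated PVC is untested. Coverage could climb severalfold, though that is unproven for our isolate. I'll therefore image coated and plain wells in both media, stain cell-free counterparts, and measure growth to check for starvation.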